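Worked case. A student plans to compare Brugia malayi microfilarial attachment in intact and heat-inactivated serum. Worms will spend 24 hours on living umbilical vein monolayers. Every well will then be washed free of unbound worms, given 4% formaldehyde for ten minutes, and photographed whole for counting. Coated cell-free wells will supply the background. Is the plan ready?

Reference wells that receive a reactive chemical invite scrutiny, because a baseline with effects of its own can conceal a real difference. In flies, an inactivated blocker of synaptic release can itself slightly alter neuronal branching, possibly through residual activity, and so understate what the active version does.

Endothelium fixed before worms arrive can similarly mislead, capturing at least tenfold more than live cells. Findings vary among laboratories, so anyone needing an inactive monolayer should check fixed cells against verified, azide-inactivated ones.

That distortion requires free worms to encounter a fixed surface. In this plan, all attachment takes place on living cells, and the unbound worms are gone before formaldehyde is added. However adhesive the surface becomes, there are no more worms to capture. The student should run the plan as written, washing, fixing and counting both arms alike.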